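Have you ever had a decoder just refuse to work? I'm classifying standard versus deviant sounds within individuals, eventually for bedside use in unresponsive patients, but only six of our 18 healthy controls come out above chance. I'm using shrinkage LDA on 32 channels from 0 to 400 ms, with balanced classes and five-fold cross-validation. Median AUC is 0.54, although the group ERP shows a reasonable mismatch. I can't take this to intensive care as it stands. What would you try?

An AUC of 0.54 is fairly ordinary for single-trial mismatch, so your decoder is probably working on a very weak signal. At the bedside you need one decision per person, so I would pool evidence across trials and strengthen the response, in this order.

1. Average groups of 5 to 10 same-class trials, separately within training and test folds. If AUC climbs with group size, trial noise is the main limit. This diagnoses the problem, but won't necessarily make more people significant, because you have fewer test examples.

2. Cut the features, since even shrinkage struggles with thousands. Filter at about 1 to 20 Hz and use 20 ms bins from 100 to 350 ms, or fit two to four xDAWN components within each training fold. Covariance features from xDAWN with tangent-space logistic regression are a good next option.

3. Check how many deviants survive, and plot performance against trial count. If it is still rising, record more, aiming for 300 to 500. If you balance by discarding standards, keep them and use equal class priors instead.

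4. Strengthen the stimulus. Large duration deviants usually give a robust MMN, while novel sounds or the person's own name add a larger P3a, although that measures orienting too. Swap tone roles or add an equiprobable control if you need to separate deviance detection from acoustic differences.

Assess each person by holding out whole blocks and running about 1,000 label permutations through the entire pipeline. Compare that with a simple within-person permutation test on frontocentral mean amplitude, which may do just as well and is your fallback.

Before intensive care, freeze the pipeline and test fresh controls twice each. I would want detection in about 90%, with false positives near 5% on standards given sham labels. Even then, repeat patient recordings on different days and note sedation, because arousal fluctuates and a negative result cannot establish that processing is absent.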